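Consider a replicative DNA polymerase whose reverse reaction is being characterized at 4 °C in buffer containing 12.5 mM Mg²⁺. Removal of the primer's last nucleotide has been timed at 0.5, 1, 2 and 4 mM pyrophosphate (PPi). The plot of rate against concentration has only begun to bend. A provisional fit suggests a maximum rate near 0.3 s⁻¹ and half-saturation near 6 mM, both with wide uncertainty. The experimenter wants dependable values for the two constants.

The titration must go higher, although only about 5 mM PPi stays dissolved with magnesium. Stopping at that limit leaves the plateau poorly defined. It is also unnecessary, because a fresh mixture takes about 30 seconds to precipitate and a fast reaction can finish while the solution is supersaturated.

1. **Keep PPi and metal apart until time zero.** Add PPi to enzyme–DNA without Mg²⁺, having confirmed that it does not bind the enzyme without metal. Initiate with Mg²⁺.

2. **Follow a single removal.** Radiolabel the primer's terminal nucleotide and measure its release as dNTP. Supply about 20 µM of the same dNTP, unlabeled, with the Mg²⁺ to prevent label reincorporation and further shortening.

3. **Choose the range.** Plan with k = kmax[PPi]/(Kd,app + [PPi]) and go to about twice Kd,app, here 12 mM.

4. **Check the timing.** The predicted half-life, 0.693/k, is 4.6 seconds at 6 mM and 3.5 seconds at 12 mM, so 20 seconds covers at least four half-lives. Time the onset of turbidity in your buffer to confirm this window.

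5. **Fit the rates as measured.** Do not scale them by calculated catalytic metal occupancy. When a slower step, such as nucleotide release, limits the rate, moderately slower chemistry changes little. Rates can then remain hyperbolic with PPi nearly equal to total Mg²⁺, where scaling can predict values severalfold too low.

6. **Inspect the fits.** Look for single exponentials whose rates share one hyperbola. Stalled late points suggest precipitation. If early rates drop at high PPi, repeat with more Mg²⁺ to test for depletion.

The constants are apparent, since only pretranslocated complexes bind PPi productively and free Mg²⁺ is uncontrolled. Intrinsic values require a global fit of forward and reverse experiments that includes translocation.

Support for this procedure is limited to one enzyme, buffer and temperature, so the checks matter. It fails if precipitation outruns the reaction, and it needs retesting if PPi exceeds total Mg²⁺ or metal-dependent chemistry limits the rate.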